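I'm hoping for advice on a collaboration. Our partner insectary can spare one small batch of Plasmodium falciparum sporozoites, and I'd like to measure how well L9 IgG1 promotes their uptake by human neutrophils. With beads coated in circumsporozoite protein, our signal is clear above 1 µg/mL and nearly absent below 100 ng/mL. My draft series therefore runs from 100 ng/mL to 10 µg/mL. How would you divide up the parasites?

Your lowest dose comes from where the beads stop responding, and parasites may keep responding far below it. L9 drives robust uptake of P. berghei sporozoites expressing the falciparum protein at only 5 ng/mL. That hasn't been shown for P. falciparum itself, so use a little of your batch to check.

Compare sporozoites and beads at 0, 5, 100 and 1,000 ng/mL, with the same donor and volume. For both, spin 10,000 targets with antibody at 2,500 g for 7 minutes and shake for 25 minutes at 37°C. Skip the wash, add 10,000 neutrophils, spin at 2,500 g for 5 minutes, and incubate for 25 minutes. Count a response only when it clearly exceeds matched, Fc-silent L9-N297G. Watch viability toward the top, as L9-LS can kill sporozoites outright at 10 µg/mL.

Should uptake appear only at higher doses, center your series there. Should it appear at 5 ng/mL, spend the remaining parasites on 125 down to 0.04 ng/mL, with one extra point at 1 µg/mL.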